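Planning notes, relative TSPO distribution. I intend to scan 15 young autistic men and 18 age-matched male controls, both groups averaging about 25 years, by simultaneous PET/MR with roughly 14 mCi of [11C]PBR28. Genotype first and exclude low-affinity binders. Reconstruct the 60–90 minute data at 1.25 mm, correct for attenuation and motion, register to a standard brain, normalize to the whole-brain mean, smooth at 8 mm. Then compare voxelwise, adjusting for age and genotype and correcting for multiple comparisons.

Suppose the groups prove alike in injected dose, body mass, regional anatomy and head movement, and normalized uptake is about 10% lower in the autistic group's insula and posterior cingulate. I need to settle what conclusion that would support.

The denominator is the whole-brain mean, so each value describes a region's uptake relative to the rest of that brain. A lower ratio could arise from less tracer locally or more elsewhere, and without an arterial input function I cannot establish absolute binding. That would matter if I wanted to claim an absolute TSPO deficit. My question is about relative distribution, however, and the ratio suits it, while cancelling much of the global variation in tracer availability between people.

Genotype is handled by exclusion and adjustment, and similar dose, body mass, anatomy and movement leave little reason to blame dosing, partial-volume effects or motion. A regional difference of 10% is large enough to be credible in normalized data from groups of this size.

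Provided the clusters survive the planned correction, I will conclude that these young autistic men have, on average, about 10% lower [11C]PBR28 uptake in the insula and posterior cingulate relative to whole brain, consistent with an altered regional distribution of TSPO. The plan can go ahead as written.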